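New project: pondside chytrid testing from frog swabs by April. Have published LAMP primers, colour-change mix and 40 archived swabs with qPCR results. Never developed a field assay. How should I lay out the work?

Get the assay working on the bench, then on crude swab extracts, then outdoors. Allow about 12 weeks, and save the 40 archived swabs until the method is fixed, because sample preparation will take the most trial and error.

1. In weeks 1 and 2, check that the primers cover your local Bd lineages, order a synthetic target and apply for permits. Decide whether you need an answer per pond or per frog, since LAMP may miss light infections.

2. In weeks 3 and 4, test tenfold dilutions from 10,000 copies down to one, with plenty of blanks. Use the published conditions, or start with 2 µL in 25 µL at 65 °C, reading at 30, 45 and 60 minutes.

3. In weeks 5 to 7, develop extraction using negative frog swabs spiked with killed zoospores. Try 100 to 200 µL of 5% Chelex at 95 °C for 10 minutes, testing neat and tenfold diluted extract against a kit extraction. Include muddy swabs and check the colour before incubation, as samples can shift a pH dye. Find the level detected in 19 of 20 replicates. Weak reactions can amplify without turning the dye, so if low spikes are missed, check those extracts by fluorescent LAMP and try a longer incubation alongside negative swabs.

4. In weeks 8 and 9, fix the protocol and test the archive blind, reporting agreement by qPCR load. Repeat qPCR on disagreements, since stored DNA degrades. If only extracts remain, they won't test your field preparation.

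5. In weeks 10 to 12, rehearse outdoors with a battery heat block and chilled, prealiquoted reagents. Then pilot at one pond with paired swabs for qPCR, including a positive control, reagent blank and field blank in every run.

For pond screening, 30 frogs gives about a 95% chance of sampling an infected animal at 10% prevalence, so take more to allow for misses. If crude extracts upset the colour, use a portable fluorescence reader or extract back at base.

Never open finished tubes, change gloves between frogs, and disinfect boots between ponds.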